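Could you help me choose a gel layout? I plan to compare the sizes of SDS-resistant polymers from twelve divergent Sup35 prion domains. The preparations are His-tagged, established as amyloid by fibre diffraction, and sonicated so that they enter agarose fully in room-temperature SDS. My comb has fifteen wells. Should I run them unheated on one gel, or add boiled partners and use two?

Divergent domains on a standard assay give me pause, since criteria based on familiar specimens can disqualify unusual ones. Some Sup35 amyloid partly resists boiling, or migrates only once boiled, so a screen demanding an unheated smear that collapses would call it negative.

For that to happen, however, the gel must be deciding which samples count as amyloid. Diffraction has already decided that for yours, and nothing will be rejected. You also know that the material enters unheated, so there is no hidden fraction for boiling to reveal.

Use one gel, where migration is easiest to compare. Give equal amounts of protein about seven minutes in 1% SDS at room temperature, run them on 1.8% agarose with 0.1% SDS, and compare the smear positions as usual.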